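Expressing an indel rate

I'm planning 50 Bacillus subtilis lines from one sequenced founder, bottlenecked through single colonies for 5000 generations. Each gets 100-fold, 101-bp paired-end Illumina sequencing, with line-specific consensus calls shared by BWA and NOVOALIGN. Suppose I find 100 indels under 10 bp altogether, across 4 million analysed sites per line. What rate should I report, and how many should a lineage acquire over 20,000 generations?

The count reflects short indels that arose after the founder, survived the bottlenecks and could be recognised in aligned reads. Sequencing or alignment errors could imitate them, but at 100-fold coverage random errors will almost never form a consensus. Founder variants and systematic artefacts tend to appear across lines and are removed by requiring line-specific calls, while agreement between two aligners adds protection. If no mutations had occurred, this procedure should return close to zero calls, far short of 100.

Real events could also be hidden, particularly in repeats. However, 101-bp reads readily span indels under 10 bp and the short homopolymers typical of B. subtilis, and 4 million sites cover about 95% of its genome. Losses would need to approach 20% to rival the counting uncertainty, which is unlikely within the analysed sequence. Selection removes lethal and strongly harmful indels during colony growth, but single-cell bottlenecks let most others accumulate nearly neutrally, so this is a modest qualification common to such estimates.

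The denominator is therefore 50 lines × 5,000 generations × 4 million sites, or 10¹² site-generations. Each line carries two indels on average.

The rate to report is 1.0 × 10⁻¹⁰ indels under 10 bp per site per generation, with a 95% Poisson interval of about 0.8–1.2 × 10⁻¹⁰. This equals 4 × 10⁻⁴ per analysed genome per generation. Over 20,000 generations under the same conditions, a lineage should acquire about eight such indels in the analysed sequence. The uncertainty on that mean is roughly 6.5–9.7, and individual lineages will scatter more widely, mostly between about 3 and 14.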